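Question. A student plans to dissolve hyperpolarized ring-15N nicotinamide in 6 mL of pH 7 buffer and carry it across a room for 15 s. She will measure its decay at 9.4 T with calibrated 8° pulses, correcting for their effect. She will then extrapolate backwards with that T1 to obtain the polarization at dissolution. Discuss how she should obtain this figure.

Model answer. Depletion by the pulses is an obvious concern, but she already corrects for it.

The extrapolation applies a rate measured in one field to time spent in another. Exposed ring nitrogens can relax much faster at low field, possibly owing to proton exchange. Here T1 is 11–17 s in the spectrometer but perhaps 2.5 s in transit. She would multiply by about three when the loss could be 400-fold, grossly underestimating the starting polarization.

She should prevent the loss. Ring-15N nicotinamide survives transfer in ordinary water at pH 12–13 without protective additives or a magnet, and its lifetime improves well beyond the pKa of 3.35. D2O cannot rescue neutral transfer and may reduce T1 and polarization in base. She should use 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, confirm pH 12–13, and detect directly. As laboratories report mixed outcomes, she should verify survival at several transfer delays, and extrapolate from those points.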